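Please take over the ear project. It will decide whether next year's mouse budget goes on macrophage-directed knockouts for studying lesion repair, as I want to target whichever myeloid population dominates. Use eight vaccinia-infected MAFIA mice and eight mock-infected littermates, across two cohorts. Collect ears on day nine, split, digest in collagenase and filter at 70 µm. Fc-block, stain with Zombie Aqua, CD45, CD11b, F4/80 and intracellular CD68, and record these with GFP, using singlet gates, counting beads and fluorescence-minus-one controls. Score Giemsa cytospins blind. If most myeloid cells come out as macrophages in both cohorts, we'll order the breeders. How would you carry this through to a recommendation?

Since the breeder order rests on what we call a macrophage, let's trace how a cell earns that name. Collagenase and filtering can lose firmly embedded macrophages and neutrophils trapped in scab, and beads cannot correct for cells never released. That matters for a narrow majority, but less for a large one. Zombie Aqua and Fc block handle much of the false staining in damaged skin. The MAFIA suicide construct should remain quiet without its dimeriser.

The labels are more troublesome. MAFIA GFP follows the Csf1r promoter, which is also active in monocytes and neutrophils. CD11b is shared by all three populations. Permeabilising for CD68 exposes intracellular stores in monocytes and granulocytes as well as macrophages, and F4/80 also stains monocytes and eosinophils. We could therefore get four agreeing markers on cells that are not macrophages, just when a vaccinia lesion is likely to be rich in recruited cells. Fluorescence-minus-one controls would pass because the signal is real, and a second cohort would repeat the misclassification.

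Could the cytospins rescue us? They should expose a large population of mature, segmented neutrophils. However, activated monocytes and immature granulocytes are harder to place after digestion, and an unsorted slide cannot tell us which cells occupied which gate. Those distinctions could change which knockout we buy.

I would make one change before collecting ears: extend the panel with Ly6G, Siglec-F, Ly6C and CD64. We would count Ly6G-positive cells, eosinophils and Ly6C-high monocytes separately, then call the remaining CD64-positive, F4/80-positive cells macrophages. If those still form a clear majority in both infected cohorts, with compatible cytospins, we recommend the breeders, which will then test their role in repair. Otherwise, we direct the budget towards the population that does dominate. I am confident that the present panel risks overcounting macrophages, but cannot say whether correcting it will reverse the decision.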